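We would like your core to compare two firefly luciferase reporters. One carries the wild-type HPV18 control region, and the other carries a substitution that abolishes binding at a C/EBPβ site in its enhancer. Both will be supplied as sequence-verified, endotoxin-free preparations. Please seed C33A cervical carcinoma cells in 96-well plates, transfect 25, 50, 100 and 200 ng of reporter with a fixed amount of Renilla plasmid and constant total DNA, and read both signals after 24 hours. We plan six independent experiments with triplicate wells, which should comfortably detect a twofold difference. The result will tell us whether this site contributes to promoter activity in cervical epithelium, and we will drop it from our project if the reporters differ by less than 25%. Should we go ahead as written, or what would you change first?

The comparison is sound, but consider what two matching reporters would mean, since that outcome ends the project. Could the assay hide a real contribution?

Poor DNA or a stray mutation is unlikely with verified, endotoxin-free preparations. Saturation should show across your dose range, while constant total DNA and Renilla cover most transfection variation. A very weak promoter could compress the difference, but that would be apparent from readings near background.

The cells are a harder problem. Removing a binding site can only reveal its contribution if the factor is present and active. C33A is an HPV-negative carcinoma line with abnormal transcriptional regulation, and C/EBPβ activity in cervical epithelium varies with differentiation. Nothing you describe establishes that your cells have enough to occupy this site. I do not know that they lack it, but if they do, both reporters could give strong, identical signals at every dose, exactly as they would if the site were dispensable. Replication would not separate those explanations.

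Your decision rule is also finer than your stated power. Comfortably detecting a twofold difference does not mean you can exclude one of 25%, so an observed 15% could conceal an effect you would want to pursue.

I would therefore make two changes. First, run the same pair in primary cervical keratinocytes alongside C33A, confirming C/EBPβ activity in each with a known responsive reporter and its binding-site mutant. Second, drop the site only if the confidence interval, calculated across the six independent experiments, excludes a 25% difference in keratinocytes with demonstrated activity.

I expect the mutation to lower expression modestly where the factor is active, though I am unsure of the size and even the direction, because C/EBPβ can also repress. I am confident that a negative result in unchecked C33A cells would not justify abandoning the site.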